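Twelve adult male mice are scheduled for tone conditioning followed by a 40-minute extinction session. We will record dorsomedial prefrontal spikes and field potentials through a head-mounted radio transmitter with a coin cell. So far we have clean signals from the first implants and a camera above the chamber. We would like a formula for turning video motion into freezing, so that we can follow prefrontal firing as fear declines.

Start with what produces a motionless frame. A mouse may freeze with its head up, for total time F, or stay still with the transmitter propped on the floor or wall, for time A. Propping contains an unknown mixture of freezing and rest. Over duration T, therefore:

F/T ≤ true freezing fraction ≤ (F + A)/T.

A motion threshold returns the upper bound, potentially hiding extinction. Discounting propped bouts returns the lower one. Human scorers see the same ambiguous posture, so the gap, A/T, must be narrowed by design.

Its size is unknown, as the evidence is merely qualitative. Hence, pilot first. Record habituated, unconditioned mice for 40 minutes, with and without the transmitter, adding a side camera. If it causes propping or raises immobility beyond day-to-day variation, lighten it or use a counterbalanced tether with a commutator, and retest. Calibrate only when posture is normal, and check your conclusions at both bounds.

If A stays large, obtain freezing from an unequipped cohort given the same protocol, and compare tone-aligned firing with baseline.

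You can also mark strong 4 Hz episodes. Apply a zero-phase 2–6 Hz filter and find where the Hilbert envelope exceeds its median plus one median absolute deviation, both taken before the first tone. Require a distinct spectral peak and a tone-evoked rise in 2–6 Hz power relative to 1–100 Hz power. Report these as a neural state, since they are unvalidated as freezing and using them to show prefrontal coding of freezing would be circular.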